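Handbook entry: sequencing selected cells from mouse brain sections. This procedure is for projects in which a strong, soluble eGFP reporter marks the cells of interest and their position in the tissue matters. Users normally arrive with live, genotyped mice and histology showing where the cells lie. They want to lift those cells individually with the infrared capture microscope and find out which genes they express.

The first two steps matter most. Untreated frozen brain usually fluoresces weakly, while fixation lowers RNA recovery and quality. Sucrose keeps bright cells identifiable without fixative.

1. Perfuse with 20 ml of PBS to remove blood, then 20 ml of 20% sucrose in PBS.
2. Submerge the unfixed brain overnight in 30% sucrose in PBS, preferably refrigerated. This may limit freezing damage and eGFP leakage, although the mechanism is unproven.
3. Freeze in −40 °C isopentane. Hold at −80 °C to protect RNA, for one day to six months.
4. Cut 8-µm sections at −25 °C onto glass, since thin sections limit overlap between cells. Store at −80 °C for two days at most.
5. Transfer slides directly into 70% ethanol for one minute, so that they never thaw in air.
6. If dense amyloid plaques must be seen, apply 0.165% thiazine red in 75% ethanol for one minute, then three 15-second rinses in 75% ethanol.
7. Remove water with 95%, 100% and 100% ethanol, one minute each, and two five-minute xylene baths.
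8. Vacuum-dry for at least an hour. Capture within three hours of removal under controlled humidity, because moisture impairs pickup.
9. On a pilot slide, confirm visibility after drying and measure RNA integrity in leftover tissue. A score above 8 is achievable.
10. Locate cells at 20× and use a roughly 7.5-µm spot to limit contamination, tuning power and pulses per slide. Lyse after each session and freeze the lysate.
11. Pool about 400 cells for column extraction and ultra-low-input poly(A) libraries. There are no crosslinks to reverse.
12. Compare housekeeping-normalized markers with whole tissue. For cortical microglia, expect roughly tenfold enrichment, depleted neuronal, astrocyte and oligodendrocyte markers, and low immediate early gene expression. Check macrophage and monocyte markers where relevant. Confirm key genes by in situ hybridization, because neighbouring processes come along.

Evidence is limited to CX3CR1-eGFP brain, so pilot other reporters and tissues. Brains already frozen without sucrose are not covered. Reserve fixation or rapid immunolabelling for a failed pilot.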